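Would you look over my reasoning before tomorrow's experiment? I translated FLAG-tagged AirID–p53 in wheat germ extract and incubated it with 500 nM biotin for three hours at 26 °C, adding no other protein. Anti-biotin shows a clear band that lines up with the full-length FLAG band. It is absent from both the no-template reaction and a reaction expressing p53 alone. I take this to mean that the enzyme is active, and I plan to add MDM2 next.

Your reading is right. Looking for biotin on the enzyme fails when AirID is unfused, because the free enzyme gives no detectable band even while active. Yours is joined to p53, and that fusion does become labelled, plausibly on the bait or on neighbouring subunits of its oligomer. Your controls also exclude an endogenous band and labelling of p53 by the extract. You can go straight on.

1. Mix the fusion with MDM2 for one hour at 26 °C. Make sure the two can be told apart on the gel, or separate them using their tags before blotting.
2. Add biotin to 500 nM and continue for three hours.
3. Run parallel reactions with free AirID replacing the fusion and with a non-binding protein replacing MDM2. Include the interaction inhibitor nutlin-3 in another if you have it.
4. Probe for biotin and look at the position of MDM2.

Today's band establishes activity. Clear MDM2 labelling tomorrow, with the controls near background, will establish that the fusion also labels its partner specifically.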